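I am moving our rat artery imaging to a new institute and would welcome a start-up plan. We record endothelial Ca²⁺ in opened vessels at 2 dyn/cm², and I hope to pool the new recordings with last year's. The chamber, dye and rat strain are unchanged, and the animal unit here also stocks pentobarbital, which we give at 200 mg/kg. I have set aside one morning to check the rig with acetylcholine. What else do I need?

Find out which bottle each animal unit uses. Equal doses of pentobarbital are not interchangeable here: Euthatal appears to preserve flow-evoked Ca²⁺ activity, while Pentoject can leave hardly any, even in washed tissue. Your morning with acetylcholine would go well either way, because that response survives.

Start by establishing a reference with a few rats killed by rising CO₂ under local approval, confirming death without disturbing the neck. Use fresh saline with 5 mM glucose and 2 mM pyruvate. Run your usual shear twice, 20 minutes apart, with no agonist, then apply 100 nM acetylcholine separately. In carotids, expect flow to recruit virtually every cell.

I would then stay with CO₂. If your protocol requires injection, put a few animals given the local product through the same tests, and proceed only if their flow responses match the reference. Log its brand, maker, batch and excipients, and revalidate any replacement. Before pooling, confirm that last year's controls responded comparably. Your own check matters because the brand difference rests on carotid work from just one group.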